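**Measuring residual transmission**

A behavioural researcher would naturally take a normal beam-crossing time as evidence of normal coordination. However, mice that struggle to walk a narrow beam can clasp it and shuffle over just as quickly. Unless walks and crawls are scored separately, the shuffling gets counted as competent walking.

The general trouble is that a measure of success credits the expected mechanism with work done by another.

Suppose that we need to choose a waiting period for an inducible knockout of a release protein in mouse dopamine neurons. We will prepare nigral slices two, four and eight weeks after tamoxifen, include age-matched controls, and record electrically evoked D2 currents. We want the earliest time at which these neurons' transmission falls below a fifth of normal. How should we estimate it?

This readout also pools everything that achieves the result. Amplitude corresponds to crossing time, dopamine neuron release to walking, and norepinephrine axons to the unnoticed shuffle. The electrode fires those axons, their transmitter activates D2 receptors, and the knockout leaves them working. Their initially minor share can grow to about half as the response shrinks. We could therefore wait needlessly, or reject a useful line.

Crawling can be seen on film, but these currents need drugs to separate them. At every time point, in both genotypes:

1. Stimulate once a minute and average three stable baseline peaks.
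2. Suppress norepinephrine axons with the α2 agonist UK14,304 at 1 µM for about eight minutes, and average three peaks.
3. Switch to 1 µM idazoxan for about eight minutes and confirm recovery toward baseline.
4. Divide the mean UK14,304-resistant amplitude of knockouts by that of controls, and apply the cutoff to this ratio.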